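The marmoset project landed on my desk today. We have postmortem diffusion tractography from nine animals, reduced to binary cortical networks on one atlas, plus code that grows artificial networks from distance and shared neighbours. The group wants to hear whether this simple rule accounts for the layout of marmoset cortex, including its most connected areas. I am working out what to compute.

The standard move is to minimize max(KS), the worst mismatch among the degree, clustering, betweenness and length distributions, but distributions cannot tell me where the hubs sit. In human cortex, the score objects most when short edges move, probably because they close many triangles. Long edges matter more for hub identity and get off lightly.

I cannot assume the same magnitudes in marmosets, since that rewiring evidence comes from a single human network. So I will progressively exchange edges for unconnected pairs a similar distance apart, touching each edge once. I will try ascending, descending and shuffled length order, about 30 times each, and plot the mean KS components beside degree correlation.

My central table will split edges into short, middle and long bands. The human boundaries of 30 and 90 mm will not fit this brain, so I will choose mine from its length distribution. Each band gets the share of real edges reproduced and the share of simulated edges that are false. Unless long-edge recovery and degree rank correlation hold up, I will claim only distributional resemblance.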